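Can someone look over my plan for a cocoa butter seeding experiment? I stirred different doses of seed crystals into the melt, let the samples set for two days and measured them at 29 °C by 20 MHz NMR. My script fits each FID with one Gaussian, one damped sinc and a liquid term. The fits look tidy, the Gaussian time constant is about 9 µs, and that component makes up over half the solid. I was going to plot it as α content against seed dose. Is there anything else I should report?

Accepted answer: Hold off on that plot, because your α may not be there. A time constant of 8–10 µs is a warning sign. Real β/β′ crystals seem too varied for one sinc, so the Gaussian takes up what it misses. In partly melted butter this can reverse the apparent ranking of the forms, however tidy the fit looks.

Try a quick test on your existing files. Fit S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), letting every parameter take any positive value, and work out the second moment, 1/T² + A²/3. Mostly α solid gives roughly 0.007 µs⁻². If you get 0.014–0.016 µs⁻², you have mainly β/β′.

For usable fractions, do the following.

1. Rerun several tubes per dose, following about 100 µs of FID with a CPMG train that lasts through the oil's decay.
2. Build 20 α curves, exp[−½(t/T)²], with T evenly spaced from 11 to 13 µs. Keep that range narrow.
3. Build 40 β/β′ curves, exp[−½(Bt)²]·sin(At)/(At), with A evenly spaced from 0.145 to 0.190 rad/µs.
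4. Add 100 curves of exp(−t/T), log-spaced from 17 to 45 µs. These also count as β/β′ and accommodate its non-oscillating signal.
5. Add 100 log-spaced exponentials from 50 µs to 2 ms for semisolid, and another 100 from 2 ms to 1.2 s for oil.
6. Choose the B that best fits a well-tempered sample, probably 0.060–0.067 µs⁻¹, and lock it.
7. Solve for amplitudes alone by non-negative least squares across the joined decay. Total them by class and normalise, showing semisolid on its own.

Expect closer agreement with diffraction, but only semi-quantitative numbers, with β and β′ lumped together. A little false α can survive, and pure α can read as about one-fifth β/β′. The supporting evidence is slim, so get X-ray patterns of your lowest and highest doses.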